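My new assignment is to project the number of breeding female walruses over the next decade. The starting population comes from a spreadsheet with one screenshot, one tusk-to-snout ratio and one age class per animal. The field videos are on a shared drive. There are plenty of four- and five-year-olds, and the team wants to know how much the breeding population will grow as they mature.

Some of those future breeders may be adults already. A screenshot can look properly aligned while the tusk tilts out of the image plane, reducing its length by the cosine of that angle. My model would turn those underestimated ages into a wave of maturation.

So the videos come first. For each animal, I will inspect about 40 seconds before and after the screenshot, find the tusk's most perpendicular presentation to the camera's sightline, remeasure the ratio and reassign the class. Good-looking screenshots get the same treatment.

If footage is missing, I will use stages of 0–2, 3–5 and 6+ years and declare a probable downward age bias. Better views may move roughly a third of animals on an eight-class scale and only a few percent on this one. Still, something approaching a third of apparent 3–5-year-olds could be adults, which matters directly here.

Those rates are too weakly established to apply as corrections. I will tabulate our own reassignments and run the projection from both starting populations to see whether the growth survives.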